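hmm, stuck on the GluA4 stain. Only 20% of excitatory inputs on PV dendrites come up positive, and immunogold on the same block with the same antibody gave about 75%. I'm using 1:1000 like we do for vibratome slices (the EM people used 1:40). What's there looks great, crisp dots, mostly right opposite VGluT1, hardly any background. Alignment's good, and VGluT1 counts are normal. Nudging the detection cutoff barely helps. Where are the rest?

Most likely they're there but unlabeled, because 1:1000 is too dilute for this antibody on resin sections. You're using 25 times less antibody than the EM people, and only epitopes at the section surface are accessible, so vibratome dilutions rarely carry over. Crisp, correctly placed dots don't rule this out. Synaptic and nonsynaptic puncta tend to drop out together as you dilute a good receptor antibody, so the stain can look just as specific while missing most synapses. It also explains why the cutoff barely matters, since it can't recover synapses with no antibody bound.

Stain neighboring ribbons at 1:40, 1:100 and 1:250, overnight at 4 °C, alongside your 1:1000 and a no-primary control. Keep the secondary and exposure the same, setting exposure on the 1:40 so it doesn't saturate. I'd expect the share of positive inputs to climb and level off around 1:40 to 1:100. Use the most dilute condition on that plateau. Don't choose by the share of GluA4 dots opposite VGluT1, which may barely change. More antibody also means more accidental overlap, so score each with the GluA4 channel shifted by about a micron to estimate chance.

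If 1:40 still falls well short, check these in order:

- The EM protocol may expose more epitope. Ask whether they etch the sections or use Triton or borohydride, then copy their pretreatment and buffer, ideally with their antibody aliquot.
- Elution may be damaging the epitope, if you stain GluA4 in a later round. Put it in the first round on fresh sections.
- The scoring may differ. EM counts identified synapses, whereas some VGluT1 boutons touching a PV dendrite actually contact a neighboring spine. Recount using only those with PSD-95 on the dendrite, and accept GluA4 in any section through the synapse.

If more inputs come up positive but the new dots are faint, try a fresh, bright secondary and a longer exposure, with tyramide amplification as a fallback if you only need positive or negative calls. You may not reach exactly 75%, but I wouldn't treat the 20% as biological. If ribbons are scarce, just restain the one you have at 1:40 and reimage the same dendrites to see whether the negative inputs fill in.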